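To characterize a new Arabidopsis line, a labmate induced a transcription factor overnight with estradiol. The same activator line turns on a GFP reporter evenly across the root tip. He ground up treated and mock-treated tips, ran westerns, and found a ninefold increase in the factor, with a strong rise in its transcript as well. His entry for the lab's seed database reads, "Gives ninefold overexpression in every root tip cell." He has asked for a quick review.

A band from ground roots is the sum of contributions from thousands of cells, each of which makes and destroys the factor at its own rate. A moderate rise everywhere and a huge rise in scattered cells can therefore yield identical bands. Transcript measurements are pooled too, and GFP only maps where the activator works.

Before keeping "every cell," he should immunostain the factor in treated and mock roots of the same age, estradiol dose and timing. He should locate all nuclei with DAPI and measure unsaturated, background-subtracted signals. If the entire distribution shifts together, the entry is reasonable. If it splits, he should use the mock roots to set a threshold and record the positive fraction, f, for each seedling.

For comparable cells with unchanged negatives, the positives average 1 + 8/f times baseline. One third responding would mean twenty-five-fold, although faint induction in the rest would lower that figure.

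Evidence for such patchiness is too limited to predict it in this line. Pending the stain, the entry should read, "Ninefold in whole root tip extract."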